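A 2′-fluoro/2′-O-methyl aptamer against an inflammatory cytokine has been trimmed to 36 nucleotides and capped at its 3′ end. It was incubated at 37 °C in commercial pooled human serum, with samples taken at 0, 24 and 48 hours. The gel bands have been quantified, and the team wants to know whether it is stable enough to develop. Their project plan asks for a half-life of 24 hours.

Start with what makes a band fade. At low aptamer concentration, nucleases remove full-length material in proportion to what remains, so the intact fraction is f = exp(−kt). To a first approximation, k = a × s, where a is the serum's nuclease activity and s is the molecule's susceptibility.

The half-life is therefore 0.693/(a × s). Because a can differ more than tenfold between human sera, the choice of pool could pass or fail the same molecule at 24 hours, even an approved drug's oligonucleotide.

For two molecules in one serum, however, a cancels:

R = candidate half-life / benchmark half-life = s(benchmark) / s(candidate).

Sera contain different mixtures of nucleases, so the cancellation is imperfect and R needs measuring in several. The procedure follows.

1. Obtain at least three independent human sera without heat inactivation, and keep them separate. Include your animal species' serum as an additional test.
2. Choose a chemically similar, clinically validated benchmark, such as pegaptanib's oligonucleotide, matching PEG status and, where possible, the cap. Unmodified RNA disappears too quickly to serve.
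3. Rank the sera with the benchmark and save aliquots of the most reactive.
4. Incubate both molecules in every serum at 37 °C, at identical concentrations and serum fractions. For time zero, quench before adding aptamer. Sample at 5, 15 and 30 minutes and 1, 2, 4, 8 and 24 hours, adjusting to bracket each half-life.
5. Measure f by denaturing PAGE, fit k, and report 0.693/k and R for each serum. If over half remains, give a lower bound. If neither decays, find a more reactive serum.
6. Proceed if R is at least 1 in reactive serum and survival in ordinary sera suits the application. Redesign if R is reproducibly lower. Repeat close calls and confirm that survivors bind.

This working rule rests on limited evidence. Pegaptanib is given into the eye, so systemic suitability still needs testing in vivo.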